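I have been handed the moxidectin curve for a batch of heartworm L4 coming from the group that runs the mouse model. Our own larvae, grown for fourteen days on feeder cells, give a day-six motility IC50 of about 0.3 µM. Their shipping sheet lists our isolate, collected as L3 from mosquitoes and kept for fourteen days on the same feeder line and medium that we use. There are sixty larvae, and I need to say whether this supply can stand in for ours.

A hasty plate built around the words "mouse model" would put nearly every dose on the upper plateau and leave the IC50 poorly defined. I would want high doses if these larvae had developed inside an animal. Such larvae are better developed than the stunted ones that culture produces, and can be so much less sensitive that the series must reach two to three logs above the cultured IC50.

According to the sheet, though, these went from mosquitoes straight onto feeder cells. They share our larvae's age, isolate and rearing, so our existing value is the right centre.

I will use vehicle plus 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 µM, with seven larvae per condition and equal solvent throughout. Our own batch goes on a parallel plate. On day six I will fit percentage immotile at concentration C as bottom + (top − bottom) × C/(IC50 + C), confirm that responses fall on both sides of 50%, and judge the difference between supplies against our normal run-to-run variation.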